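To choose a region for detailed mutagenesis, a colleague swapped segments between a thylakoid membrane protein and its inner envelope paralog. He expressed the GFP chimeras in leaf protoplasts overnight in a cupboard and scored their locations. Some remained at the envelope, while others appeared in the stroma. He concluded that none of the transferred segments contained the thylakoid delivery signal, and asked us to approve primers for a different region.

Hold the primer order. Darkness permits import but can stall thylakoid delivery, so his screen usefully distinguishes envelope retention from stromal release without testing the final step. He should retest the stromal chimeras, the intact thylakoid protein and a stromal marker in W5 for 12 hours at 22 °C, with one plate lit during the donors' day and one dark. Light dependence is not established for every protein, and this pairing checks it. Chimeras that move onto chlorophyll in light, while the marker stays stromal, identify the segments worth mutating.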